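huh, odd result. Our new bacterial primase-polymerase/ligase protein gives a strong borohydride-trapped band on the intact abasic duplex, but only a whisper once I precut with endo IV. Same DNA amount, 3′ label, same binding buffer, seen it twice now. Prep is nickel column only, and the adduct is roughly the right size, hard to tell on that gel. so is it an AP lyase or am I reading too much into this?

It could be, but trapping alone doesn't establish it, and with a nickel-only prep my first suspect is an E. coli lyase. Fpg, endo VIII and endo III all trap efficiently on intact AP sites, so a trace can give a strong band. They are about 23 to 30 kDa before adding the DNA.

The weak precut signal may mean your protein needs the gap filled. Endo IV leaves a one-nucleotide gap beside the 5′-dRP, and B. subtilis LigD, unlike Pol β, appears to need that filled before releasing dRP. Yours may differ, so compare trapping with and without a few minutes in 0.6 mM MnCl₂ and 10 µM templated NTP, without EDTA. Alternatively, build a filled nick with a dangling dRP.

It may also just reflect substrate loss. The dRP is labile, and once it falls off there is nothing to trap. Cut immediately before use in HEPES, and reduce an aliquot to check on a sequencing gel that the dRP survives. In a separate reaction, add borohydride together with the protein so that fast release cannot outrun trapping, and use Pol β as a positive control.

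Your protein could also really prefer intact sites, and bacterial LigD can have AP lyase activity. Another possibility is a lysine that forms a Schiff base with little cleavage, which borohydride captures anyway.

The quickest way to identify the trapped protein is to repeat the reaction on an SDS gel that resolves it properly, beside trapped Fpg, endo III and an empty-vector nickel prep. If the adduct shifts when you use a larger fusion or a truncation, it is yours.

Then test cleavage without borohydride present. Try 20 nM AP duplex with 10 to 200 nM protein for 0 to 60 minutes, in EDTA to suppress magnesium-dependent nucleases, with a parallel set containing metal. Stop with fresh 100 mM borohydride on ice and run urea PAGE beside a no-enzyme control. A 5′ label helps here, because endo III, Fpg and endo IV markers then distinguish β-elimination, β,δ-elimination and hydrolysis.

I'd call it an AP lyase once the adduct is yours and cleavage tracks your protein through heparin and gel filtration. If it traps but barely cuts, report only Schiff base formation.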